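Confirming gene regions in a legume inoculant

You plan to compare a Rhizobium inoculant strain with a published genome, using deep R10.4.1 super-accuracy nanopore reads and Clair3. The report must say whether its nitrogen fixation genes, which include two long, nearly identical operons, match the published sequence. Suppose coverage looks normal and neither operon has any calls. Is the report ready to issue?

The claim rests on an absence of calls inside duplicated sequence. In a long, variant-dense E. coli repeat pair, Clair3 and most other callers miss real SNPs despite excellent nanopore data. Most repeats are called well, but these operons are the subject of your report and need direct confirmation.

Count the bases across each operon and look for mixtures exceeding those in neighbouring single-copy genes. Normal depth is insufficient, because it cannot show which operon supplied the reads. Next, restrict the count to primary alignments that continue well into unique DNA beside each operon. That flanking DNA establishes where they belong.

If plenty of these reads cover every position and agree with the reference as evenly as reads in the single-copy genes, report that operon as identical.

If they support a different base, remain mixed or leave thin coverage, rerun the calling with Medaka and the model matching your basecaller. It recovers the E. coli variants and is the first thing to try here. An assembly containing the operon and both flanks is another route. Enter the operon as unresolved until one of these settles it.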